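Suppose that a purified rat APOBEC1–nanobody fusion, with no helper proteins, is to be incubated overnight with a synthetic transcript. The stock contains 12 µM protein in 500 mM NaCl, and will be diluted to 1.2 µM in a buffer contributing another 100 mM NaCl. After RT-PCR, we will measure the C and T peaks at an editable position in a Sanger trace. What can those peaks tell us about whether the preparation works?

Each edited molecule contributes T in place of C, so the edited fraction is roughly f = T/(C + T). We see editing only if f exceeds the trace's noise. A missing T peak therefore means little conversion under those conditions, which need not mean inactive protein.

The conditions matter because such fusions can fall below detection at 75 mM NaCl or at 25 °C. In warm, low salt, f can reach about a quarter overnight.

Now add up the salt:

Final NaCl = buffer contribution + stock NaCl × stock volume fraction.

Here that gives 100 + 500 × 0.1 = 150 mM. Even salt-free buffer leaves 50 mM. Reaching 20 mM at this dilution requires salt-free buffer and a stock exchanged into 200 mM NaCl.

The limits rest on one construct and one RNA, and vary between labs, so measure your own. Run duplicates at 20, 75 and 150 mM at 37 °C, with 20 mM at 25 °C and a no-enzyme control. By the same detection argument, a blank cool or salty reaction cannot prove complete shutdown. Judge the preparation by the 20 mM, 37 °C reaction.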